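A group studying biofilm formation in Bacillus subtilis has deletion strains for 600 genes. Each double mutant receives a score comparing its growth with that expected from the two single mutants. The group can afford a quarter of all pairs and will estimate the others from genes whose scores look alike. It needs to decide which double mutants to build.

Comparing two genes requires partners measured against both. Scattering at coverage f makes each partner shared with probability f², so N genes supply about Nf², here 38.

Suppose instead that m randomly chosen genes are crossed with everything. The unmeasured fraction is 1 − f ≈ (1 − m/N)², giving m ≈ N(1 − √(1 − f)), here 80 partners common to all genes.

This probably explains why panels can impute better at half coverage or less. Build one, trimmed to fund random outside pairs. Published experience is mixed, so test predictions against those withheld pairs.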